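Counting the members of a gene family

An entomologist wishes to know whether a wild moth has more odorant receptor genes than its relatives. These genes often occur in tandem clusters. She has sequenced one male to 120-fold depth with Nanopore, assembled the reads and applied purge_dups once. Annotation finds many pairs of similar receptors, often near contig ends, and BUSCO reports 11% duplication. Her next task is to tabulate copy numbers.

A diploid's reads sample two versions of each autosome. Where these differ strongly, the assembly graph branches, contigs stop, and alleles emerge as apparent paralogs. Harder purging risks deleting real receptors and leaves clusters in pieces, so rebuild the genome before counting.

Use the haplotigs, or spare allelic contigs, flagged by purge_dups to sort the reads. Run LAST and last-split against the assembly with those haplotigs still present, exclude the reads they attract, and assemble everything else anew in Flye. With fewer branches, contigs can extend through clusters. Flag, filter and assemble again until no haplotigs turn up. Revise the depth cutoffs every time, as filtered loci keep only about half their coverage.

Now compare all rounds. Choose for high N50 and few duplicated single-copy orthologs, without appreciable loss of BUSCO completeness. The last round is not automatically the winner. Polish, annotate and count, checking that unfiltered reads give mostly full depth across the receptors. The counts describe a mosaic of two haplotypes. Experience with this technique is confined to a few tunicates, so keep the once-purged assembly as a baseline.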